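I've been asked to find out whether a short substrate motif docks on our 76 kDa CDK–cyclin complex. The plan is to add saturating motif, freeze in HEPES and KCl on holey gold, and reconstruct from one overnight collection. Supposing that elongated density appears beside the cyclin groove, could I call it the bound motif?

I'd be identifying something by shape without knowing whether the map is equally sharp in every direction. Particles that mostly lie one way, probably held by the air–water interface, give density drawn out along the line of sight. Small CDK–cyclins can be extremely one-sided, so my supposed motif might be a smeared piece of cyclin.

I should fix that at freezing, as tilting only partly compensates. I'll compare 0.4 mg/mL protein with and without 200 µM of the lysine-rich additive peptide, which on limited evidence can enable maps near 2.3 Å. At least 500 screening movies should show whether the 3D coverage is broad and the density unstreaked, and only then will I collect fully.

The additive could itself occupy a groove. If I use it, I'll also need an additive-only map, and side-chain density matching our motif, before making the assignment.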